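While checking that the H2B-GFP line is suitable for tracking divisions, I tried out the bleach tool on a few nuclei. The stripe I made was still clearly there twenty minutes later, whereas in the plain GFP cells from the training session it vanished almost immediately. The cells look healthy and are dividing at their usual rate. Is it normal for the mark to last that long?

Yes, that's completely normal. H2B-GFP is built into nucleosomes, and most of it exchanges over hours, so bleached molecules stay where they are and the stripe remains. Free GFP diffuses across a nucleus in about a second, which is why the mark vanished in your training session.

The lasting stripe is actually a good sign that the fusion is properly incorporated into chromatin. You may see a little filling in from the small, faster-exchanging pool, but the mark can stay visible for hours. With healthy cells dividing at their usual rate, there's nothing to fix, and you can go ahead with tracking.

For that, a frame every three to five minutes usually catches each mitosis, while 10 to 15 minutes is often enough for following lineages if the cells move slowly. Keep the laser power low, hold the cells at 37 °C with CO₂, and take a few z-planes because they round up and rise out of focus as they divide. Use fresh fields, since the nuclei you bleached have had a large light dose and could confuse automatic segmentation.

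On your first overnight run, check that mitosis takes about as long at the end as at the start. If it lengthens, reduce the exposure or image less often.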